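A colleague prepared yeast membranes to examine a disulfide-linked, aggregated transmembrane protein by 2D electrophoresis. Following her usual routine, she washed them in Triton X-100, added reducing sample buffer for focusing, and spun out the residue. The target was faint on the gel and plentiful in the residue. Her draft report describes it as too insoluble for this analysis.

This pattern can arise when Triton enlarges membrane-bound aggregates that would otherwise have dissolved. Her wash may thus have created the insolubility she reports. She should take fresh membranes, omit the wash, and extract for one hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After 45 minutes at 16,000 × g and 20°C, she should immunoblot equivalent portions of supernatant and pellet, the latter boiled in SDS with DTT. Since the effect is only thinly documented, a Triton-washed aliquot belongs alongside.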